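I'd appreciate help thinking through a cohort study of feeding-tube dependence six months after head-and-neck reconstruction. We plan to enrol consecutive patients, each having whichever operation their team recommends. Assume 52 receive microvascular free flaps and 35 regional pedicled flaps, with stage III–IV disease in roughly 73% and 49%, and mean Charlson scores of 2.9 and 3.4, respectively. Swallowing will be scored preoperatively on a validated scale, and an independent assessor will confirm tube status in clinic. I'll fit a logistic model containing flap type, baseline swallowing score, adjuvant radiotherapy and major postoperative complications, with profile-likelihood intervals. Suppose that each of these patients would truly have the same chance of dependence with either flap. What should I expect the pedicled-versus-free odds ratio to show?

Expect an odds ratio compatible with 1, with a wide interval. The point estimate could easily land at 0.6 or 1.6 by chance.

The omission of stage and comorbidity deserves a quick calculation, since both differ between groups. Advanced disease is 24 percentage points commoner with free flaps, which would flatter pedicled flaps. If it doubled or tripled the odds of dependence, that imbalance would move the odds ratio to roughly 0.8–0.85 before any adjustment. However, baseline swallowing and radiotherapy already capture much of the way stage affects tube dependence, so the remaining bias should be smaller. The pedicled group's extra half point of Charlson score pushes the other way, by roughly 10% if each point raises the odds by 20%. The net distortion is probably around a tenth or less.

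Sampling error is far larger. If about a quarter of patients remain dependent, you will have around 22 events and a standard error for the log odds ratio of roughly 0.5–0.6. An estimate of 1 would then carry a 95% interval from about one third to three. A bias of the size above would barely change how often that interval includes 1.

Fit the planned model and report the estimate with its profile-likelihood interval. The likely finding is no detectable difference between flaps, with too little precision to establish equivalence.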